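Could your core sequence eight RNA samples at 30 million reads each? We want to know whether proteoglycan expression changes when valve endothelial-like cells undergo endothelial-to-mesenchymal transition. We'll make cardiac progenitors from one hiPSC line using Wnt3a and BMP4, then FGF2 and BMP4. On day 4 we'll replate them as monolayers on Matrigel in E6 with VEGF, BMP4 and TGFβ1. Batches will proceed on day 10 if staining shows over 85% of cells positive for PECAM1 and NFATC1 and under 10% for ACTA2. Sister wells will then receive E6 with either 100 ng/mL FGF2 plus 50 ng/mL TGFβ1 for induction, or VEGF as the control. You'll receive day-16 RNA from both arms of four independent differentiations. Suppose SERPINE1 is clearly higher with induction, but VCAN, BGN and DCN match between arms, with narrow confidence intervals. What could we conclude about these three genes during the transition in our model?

Four independent differentiations with paired sister wells, sequenced at 30 million reads, are reasonable for this comparison. Narrow confidence intervals would exclude low power as the explanation for matching VCAN, BGN and DCN, provided the genes are appreciably expressed. Using one line limits generality, but the question concerns only this model. The match could therefore be believed. Its meaning depends on whether the two arms represent cells before and after transition.

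The evidence that the controls are endothelial comes from day 10, six days before RNA is collected. By then they have already spent six days in BMP4 and TGFβ1, both of which promote mesenchymal transition. Endothelial cells derived from hiPSCs are prone to drifting towards a mesenchymal state, and valve-like cells are chosen precisely for their readiness to make that change. Results on this drift are mixed between laboratories, however. VEGF may restrain the drift, but cannot be assumed to prevent it. The staining threshold also permits a nonendothelial minority, which could expand and contribute substantial matrix transcripts.

Does higher SERPINE1 establish that only the induced arm transitioned? It is a direct TGFβ target, so it would rise with 50 ng/mL TGFβ1 whether the cells were endothelial or already mesenchymal. Both arms could thus have transitioned and raised all three proteoglycan transcripts severalfold, finishing level with each other while differing in SERPINE1. Alternatively, the genes could have stayed flat throughout. These histories give opposite answers to the biological question, yet produce the same eight samples. How much the controls will drift is uncertain, but it is too plausible to assume away.

The proposed result would support only the statement that induction did not alter these transcripts relative to VEGF at day 16. To interpret them across the transition, the core should sequence twelve samples, adding day-10 RNA from each differentiation, and the laboratory should repeat its staining on both arms at day 16. If induced cells demonstrably lose PECAM1 and gain ACTA2 while the three transcripts remain at day-10 levels, a conclusion of no net change would be justified.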